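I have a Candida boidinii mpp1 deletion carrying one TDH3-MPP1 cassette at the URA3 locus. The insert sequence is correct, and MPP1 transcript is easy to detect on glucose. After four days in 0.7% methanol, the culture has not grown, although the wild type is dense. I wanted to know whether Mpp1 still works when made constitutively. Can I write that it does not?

That conclusion would mistake too little protein for protein that cannot work. One TDH3-driven copy is expected to give no methanol growth in this yeast. Native MPP1 surges after the shift, while TDH3-driven supply can fade, so your glucose measurement is no reassurance.

Make verified two-copy and three-copy strains and a native-promoter complement. Measure MPP1, alcohol oxidase, DAS, and FLD1 transcripts at zero hours and hourly through four, using ACT1 for normalization and the glucose-grown complement as the sole calibrator. Ask how close each strain comes to the induced complement.

Follow growth for several days and test supernatants for formaldehyde: add an equal volume of Nash reagent, leave for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM standards. Finding none in your stalled culture would suggest that little methanol is being oxidized. Three copies may give only slow growth with lingering formaldehyde, though few strains inform that expectation.

Even if growth returns, compare transcripts after two to three hours at 0, 0.01, 0.1, and 1% methanol before claiming normal regulation.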